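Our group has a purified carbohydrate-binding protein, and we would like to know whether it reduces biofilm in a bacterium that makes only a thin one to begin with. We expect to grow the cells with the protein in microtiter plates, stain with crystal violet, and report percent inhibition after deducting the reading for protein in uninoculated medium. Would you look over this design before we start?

The deduction is the step I would change, because it can manufacture inhibition. For PLL lectins with Photorhabdus laumondii TT01, uninoculated wells containing protein stain more heavily than the corresponding cultures, which might reflect dye adsorbing to the plate itself. Deducting them sends treated biofilm below zero, although the treated cultures are not detectably different from buffer controls.

To see whether your protein shares the problem, cross two factors on a single plate: inoculated or sterile, and protein or an equal volume of buffer. Use triplicates at minimum, the same protein dose throughout, and one incubation, washing and staining routine.

Review the four raw means before calculating any percentage. When a sterile mean sits clearly above its inoculated partner, it cannot be that partner's background. Neither deduct it nor floor the result at zero, which would read as complete inhibition.

You can still test for altered staining in that case. Replace percent inhibition with the raw difference between protein and buffer cultures, and publish the sterile values beside it as a control for interference.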